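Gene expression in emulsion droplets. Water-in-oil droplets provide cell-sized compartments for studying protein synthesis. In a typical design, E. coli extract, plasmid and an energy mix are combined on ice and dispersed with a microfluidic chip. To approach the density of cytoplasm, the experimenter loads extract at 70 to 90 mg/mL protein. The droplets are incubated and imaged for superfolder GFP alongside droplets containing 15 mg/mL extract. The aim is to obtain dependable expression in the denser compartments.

The signal from each droplet arises from a tiny batch reaction, which receives all its nucleoside triphosphates (NTPs) at assembly. As in a tube, the NTP concentration that gives the most protein rises with the amount of extract. Loading dense extract with a conventional premix can therefore give a small fraction of the usual yield, a loss easily blamed on confinement. Adjusting only magnesium generally fails at these densities. Two to three times the conventional NTP dose can restore much of the output, despite being inhibitory in dilute extract.

Begin by measuring extract protein, without counting RNA, and express it as a final concentration. Leave NTPs out of the premix so that they can be varied independently. One unit, or 1×, consists of 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP.

For a system with 80 mM creatine phosphate and 0.4 mg/mL creatine kinase, start from 2× and roughly 14 mM added magnesium. The essential experiment is a grid of 1×, 2× and 3× at both the dense and the conventional extract concentration. Extend it toward 6× if no plateau appears. Intermediate densities may need less than 2×, and every new energy source needs its own grid.

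Next, refine magnesium at the preferred NTP level. Include carryover from the extract, and remember that each unit contributes about 3.3 mM of nucleotide that binds magnesium.

Dense extract is strongly autofluorescent, so droplet brightness alone can mislead. Run unboiled samples from parallel tubes on SDS-PAGE, and quantify the fluorescent GFP band against purified standards in neighboring lanes.

Finally, verify on separate days that the optimum shifts upward with extract, and confirm the chosen condition in droplets. Recovery toward conventional yield is the realistic goal. The amounts derive from a narrow range of conditions and are provisional, especially with T7 transcription. They should not be assumed for systems built from purified components.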